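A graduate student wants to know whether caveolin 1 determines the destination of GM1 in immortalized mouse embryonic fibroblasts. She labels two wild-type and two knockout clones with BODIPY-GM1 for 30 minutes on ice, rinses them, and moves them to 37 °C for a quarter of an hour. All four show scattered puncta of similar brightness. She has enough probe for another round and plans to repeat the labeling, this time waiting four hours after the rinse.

**Question 1. Do the matching images show that sorting is normal?**

No. Caveolae are a slow, minor way into the cell, and other routes probably account for most early uptake. The knockout defect becomes visible after hours of lipid excess.

**Question 2. How should she change the next round?**

Waiting longer supplies no more lipid, so she cannot assume it will work. She should leave 5 µM albumin-complexed BODIPY-GM1 on the cells for 3 hours at 37 °C, wash, and chase for 1 hour in probe-free medium. She should add 20 nM LysoTracker Deep Red near the end and image live. Ice-only and 15-minute dishes serve as controls in which the genotypes should agree.

**Question 3. What would indicate missorting?**

Knockouts should largely lose the perinuclear pool seen in wild-type cells and gain bright lysosomal puncta. She can score each cell by dividing background-corrected BODIPY intensity within the LysoTracker mask by whole-cell intensity. The evidence is largely qualitative and other laboratories report mixed findings, so she should verify any difference by restoring caveolin 1.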